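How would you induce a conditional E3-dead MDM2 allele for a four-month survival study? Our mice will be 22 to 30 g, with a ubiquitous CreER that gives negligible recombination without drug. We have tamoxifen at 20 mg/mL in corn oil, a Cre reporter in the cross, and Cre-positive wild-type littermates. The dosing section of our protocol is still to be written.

Best answer: Leaky switching is the usual fear, but your driver's low background takes care of that.

Think instead about the animal's state while you're still dosing it. Once the first dose has sensitized it, later ones land on tissue that may no longer shrug off minor trauma. Littermates never enter that state, so they give no warning.

In your line the sensitizer is stabilized p53. The customary intraperitoneal injection can bring mutants to humane endpoints with intestinal damage, probably because the bolus stresses the neighbouring gut. You'd lose the cohort and wrongly infer that the genotype kills.

Write in subcutaneous dosing, which these mice can tolerate with comparable recombination, though long-term evidence is sparse. Inject 3 mg (150 µL) on day 1, then 2 mg (100 µL) on days 2–4, moving around the back and watching for leakage. Begin with a handful of each genotype, weighed daily. Confirm induction with your reporter, allele-specific PCR and p53 staining, and measure recombination again at four months, since unswitched cells can repopulate tissues.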